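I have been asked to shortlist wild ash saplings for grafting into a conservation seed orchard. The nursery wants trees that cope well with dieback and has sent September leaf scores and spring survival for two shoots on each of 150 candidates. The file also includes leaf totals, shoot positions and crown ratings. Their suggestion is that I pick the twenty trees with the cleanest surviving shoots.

I could end up grafting some of the most susceptible trees that way. An ash with a ruined crown can throw vigorous collar sprouts that keep clean leaves and survive winter, which does not demonstrate lasting resistance. I will list shoots exceeding 20 leaves separately and rank candidates on ordinary branch shoots together with crown rating. Trees represented only by sprouts get no shoot-based rank. The evidence behind this is modest, so I will compare damage across leaf counts within each site, and see how the shortlist shifts when sprouts are restored.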